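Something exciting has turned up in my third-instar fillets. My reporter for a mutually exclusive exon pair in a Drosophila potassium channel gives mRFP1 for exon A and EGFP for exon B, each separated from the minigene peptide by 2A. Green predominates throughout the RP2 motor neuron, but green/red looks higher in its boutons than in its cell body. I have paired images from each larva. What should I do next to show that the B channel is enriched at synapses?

Your images locate free fluorophores, so a claim about the channel will require isoform-specific tags. First establish whether the reporter's shift belongs to exon B or to green, which one construct cannot tell you.

Make a version with B driving mRFP1 and A driving EGFP, and repeat the paired imaging with unchanged settings. For every larva, find D = log2[(bouton B/A)/(soma B/A)], then average within each construct. If both averages are positive, the shift follows the exon. If the sign flips, suspect fluorophore maturation, stability or pH sensitivity. Their mean estimates the color-independent shift, and half their difference estimates the color effect. Vary the background subtraction and try sparser labeling too, since some errors affect both versions.

Calibrate boutons and somata separately as B:A = sqrt(R1 × R2), taking R1 as red/green from the new version and R2 as green/red from the original. Keep later comparisons between neurons within one compartment.

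Stronger dominance in terminals is what I would expect, but support comes from a single calcium channel gene, so use two-sided tests.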